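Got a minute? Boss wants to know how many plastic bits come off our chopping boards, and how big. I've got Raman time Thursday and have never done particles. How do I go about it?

I'd chop on a board, rinse the debris onto a filter, count and size it from microscope images, and use the Raman to confirm which bits are plastic. Prepare the filters before Thursday, and aim for particles of about 20 µm and up.

- Wash the board, then make a fixed number of cuts, say 100, with the same knife and operator. Leave out food, which would need digesting. Do three replicates per board type.

- Rinse the board and knife into a glass beaker with about 200 mL of filtered water. Finish with filtered 50% ethanol, because polyethylene and polypropylene float and cling to glass.

- Vacuum filter onto silicon or metal-coated polycarbonate with pores of about 1 to 5 µm. Alumina also works, but avoid plain plastic membranes, which add their own spectrum. Dry in covered glass dishes.

- Make three blanks the same way without chopping. Wear cotton and keep everything under foil.

- Photograph the whole filter at 5x or 10x, ideally in dark field, and get counts and maximum Feret diameters from ImageJ or the instrument's particle finder. Use a local threshold and check it against a few hand-marked images.

- On the Raman, measure a shaving of the board as your reference. Start with a 20x objective, 532 or 785 nm, a few milliwatts and three accumulations of 1 to 2 s. Use 785 nm if it fluoresces, and less power on dark pieces.

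- Measure 100 or so randomly chosen particles per filter, aiming near each centre and extending to about 20 s if the match is weak. Scale the count by the fraction matching the board, and correct for the blanks.

Do a trial filter first. If particles touch, use fewer cuts, and if there are only a handful, use more. Ask the instrument owner about automated particle measurement, which could let you identify them all. If time runs short, count everything from photos and confirm fewer, as mapping whole filters is too slow. Fast maps can also shrink or miss particles because edges give weak spectra. That varies between setups, so check any map against its photo.

Give your boss particles per 100 cuts, the spread between replicates and a size histogram, always stating the smallest size counted.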